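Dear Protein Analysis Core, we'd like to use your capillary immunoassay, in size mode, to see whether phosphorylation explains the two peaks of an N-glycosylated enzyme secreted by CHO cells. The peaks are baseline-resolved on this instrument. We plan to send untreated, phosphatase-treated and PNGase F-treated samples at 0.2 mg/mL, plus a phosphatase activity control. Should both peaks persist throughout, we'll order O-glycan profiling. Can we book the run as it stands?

Dear colleagues,

Resolution is normally our first question about neighbouring peaks, but baseline separation answers it. We would look instead at the fact that each treated sample loses just one kind of modification, and is then judged by how it migrates. When two kinds occupy the same molecule, the effect of one may only emerge once the other has gone. The remaining group might mask the shift, or help to protect the site from digestion.

Your phosphatase sample keeps its glycans, and your PNGase F sample keeps any phosphate. Both could show two peaks even if phosphate is the whole difference, and you would buy O-glycan profiling for nothing. The activity control would pass regardless.

On immunoblots, an N-glycoprotein doublet can come through each digest intact but reduce to one band when they are combined. The support is one overexpressed protein on gels, so we can only suspect the same in a capillary. One more sample should tell us.

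Please split a single batch four ways, adding a tube that gets both enzymes. Denature, counter the SDS with nonionic detergent, digest with PNGase F, and then add phosphatase and cofactors. Put all four tubes through the same buffers and incubations, with protease inhibitors and without phosphatase inhibitors. We will overlay the PNGase F and double-digest traces. Two peaks after PNGase F alone, but one with roughly the combined area after both enzymes, would make phosphorylation likely, so please hold the O-glycan order until we have that overlay.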